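Can a procedure invent a molecule? Treat a very electron-rich brominated ring with hydrochloric acid to remove a protecting group, and you may also obtain its chlorinated cousin. The acid probably releases bromine, letting chlorine take its place.

Or spray a one-sugar bacterial surfactant into a mass spectrometer. A weak two-sugar signal can appear, probably because loose sugar joins intact molecules in the source. Each procedure reshuffles pieces before anyone identifies the product.

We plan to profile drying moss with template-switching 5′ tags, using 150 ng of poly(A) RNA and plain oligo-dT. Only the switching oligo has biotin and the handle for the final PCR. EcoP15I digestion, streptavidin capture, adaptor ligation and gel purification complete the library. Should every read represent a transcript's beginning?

We have put reactive conditions together with spare pieces, and such mixtures tend to yield unplanned combinations. Reverse transcriptase supplies the reactivity, and the primer, like the chloride or sugar, can end up in the product. Possibly the enzyme copies it and then switches templates. The result would have both biotin and handle, and so survive our selections. Expect that some reads may be primer byproducts, with fewer real tags than the total suggests.

What works is a particular fact about this method: give the oligo-dT primer 5′ biotin-TEG too. Byproducts decline, although nobody can promise you a figure. Keep the modification on both primers during the three or so cycles that make double-stranded cDNA. Poly(A) ends will reach the beads, but the final handle-specific PCR should leave them behind.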